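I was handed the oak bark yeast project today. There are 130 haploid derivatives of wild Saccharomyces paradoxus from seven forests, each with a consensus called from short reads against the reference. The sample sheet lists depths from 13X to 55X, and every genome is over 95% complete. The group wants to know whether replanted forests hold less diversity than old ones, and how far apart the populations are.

That completeness doesn't reassure me. A shallow genome can be nearly complete yet miss the very places where it differs, so a lightly sequenced forest could look impoverished. My reflex is to keep sites called in every strain, but that gives each variable site 130 chances to fail. I could flatten the depth trend just by throwing out most of the variation and keeping what resembles the reference.

So I'll select strains. After masking poor calls and indel flanks in each, I'll plot depth against distance to the reference and to a fixed panel about equally related to all seven forests. My cutoff goes where the curve flattens. I can't borrow that number from another species.

Above it, I'll tolerate gaps, dividing each pair's differences by their jointly called sites, invariant ones included. Averages within forests give π, and averages between them give Dxy. Any forest without two deep strains gets only a ratio: its π over that of similar-depth strains from our best-sampled forest, across identical regions. Then I'll replot to see whether any leftover slope rivals the forest differences.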